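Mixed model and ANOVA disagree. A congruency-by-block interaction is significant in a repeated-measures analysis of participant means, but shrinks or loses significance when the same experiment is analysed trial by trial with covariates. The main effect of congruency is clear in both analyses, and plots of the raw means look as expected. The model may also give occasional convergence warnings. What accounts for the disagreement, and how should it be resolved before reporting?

Most likely the two analyses are testing different things. Covariates such as trial number, previous response time or previous congruency can overlap with block and absorb part of the interaction. Scale matters too: if the mixed model uses log or inverse response times, an interaction in milliseconds can disappear because interference is proportional to overall speed. Unequal trial counts also matter, since the ANOVA weights everyone equally.

To locate the difference, fit the mixed model to exactly the trials behind the ANOVA, on the same scale, with sum-coded factors, no covariates, and participant slopes for congruency, block and their interaction. It should roughly agree. Then add the transformation, any item effects and each covariate one at a time. A shrinking estimate points to adjustment or scale, while a growing standard error points to collinearity or newly modelled variability.

Resolve the warnings before trusting the p values. Centre and scale continuous predictors, compare optimisers, then remove random correlations. Keep the interaction slope if possible, because dropping it can inflate false positives. If fitting remains unstable, use a Bayesian model with weakly informative priors.

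Report the planned analysis as primary and the other as a sensitivity check, with estimates, confidence intervals and the step that changed the result. Be wary of adjusting for anything that block itself affects, as that can remove a real effect.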